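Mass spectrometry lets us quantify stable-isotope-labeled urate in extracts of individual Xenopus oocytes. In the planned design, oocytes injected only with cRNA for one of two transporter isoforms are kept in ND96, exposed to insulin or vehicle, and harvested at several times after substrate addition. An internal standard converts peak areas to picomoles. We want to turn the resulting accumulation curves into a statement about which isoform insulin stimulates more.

Start with what produces a slope. During linear accumulation, it equals background entry plus transport by the expressed protein. Subtracting the slope of matching water-injected oocytes leaves a basal rate B or a stimulated rate S.

For isoform i in medium m, write S(i,m) = B(i,m) + D(i,m), where D is the transport added by insulin.

Because no receptor was introduced, D depends on the endogenous one. Responses through that receptor are potentiated when external K⁺ is absent, whereas ND96's 2 mM can hold D near zero for a protein otherwise able to double or triple its rate. The loss occurs in the living cell, so no analytical precision can recover it. The medium must change.

Next, divide by the baseline to get S/B = 1 + D/B. Removing K⁺ can also change B, differently for each isoform. Equal values of D then yield unequal ratios, with the lower baseline appearing more responsive. Thus the order of the ratios can reverse between media, and D must be reported too.

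These relations lead to the procedure.

1. Express in ND96, then wash half the oocytes into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. The extra NaCl preserves tonicity.
2. In each medium, pretreat expressing and water-injected cells for 30 minutes with vehicle or insulin, spanning 50 nM to 1 μM.
3. Add labeled urate in that same medium, sample over 60 minutes at 25°C, and fit the linear portion.
4. Subtract background slopes, and state S − B and S/B for every isoform and medium.
5. Verify signaling by phospho-Akt. Check that 50 μM LY294002 largely removes stimulation, using an inhibitor-only group because B also falls.

The outcome describes capacity to respond in an unphysiological solution. Enhanced signaling is the likely explanation, but voltage changes and direct K⁺ effects remain possible, and measuring phospho-Akt and membrane potential in both media helps distinguish them. The approach cannot serve transporters that need external K⁺.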